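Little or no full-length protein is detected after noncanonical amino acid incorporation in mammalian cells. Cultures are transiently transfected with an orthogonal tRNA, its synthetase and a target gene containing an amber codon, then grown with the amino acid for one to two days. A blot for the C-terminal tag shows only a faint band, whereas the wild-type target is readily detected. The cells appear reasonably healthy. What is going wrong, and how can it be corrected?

Most likely, amber suppression is losing to termination because suppressor tRNA is limiting. Use a vector with about four U6-driven tRNA copies, and titrate the tRNA/synthetase plasmid against the target, starting at 1:1.

To separate other causes, test an mCherry-TAG-GFP reporter with and without the amino acid.

- If the reporter fails too, confirm that the synthetase matches your amino acid, and try fresh, fully dissolved stock at 0.1 to 1 mM. Wild-type pyrrolysyl synthetase with its tRNA and 1 mM Boc-lysine is a good positive control.
- If the reporter works, suspect codon context or protein instability. Try three other exposed sites, using intronless cDNA to limit nonsense-mediated decay.

If yields remain low, coexpress eRF1 E55D to reduce termination. End the tagged gene with TAA so that its own stop isn't suppressed. Combined tRNA/synthetase vectors often work, but a strong Pol II cassette on the same plasmid may lower tRNA output, so also try the tRNA on its own plasmid at matched copy number.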